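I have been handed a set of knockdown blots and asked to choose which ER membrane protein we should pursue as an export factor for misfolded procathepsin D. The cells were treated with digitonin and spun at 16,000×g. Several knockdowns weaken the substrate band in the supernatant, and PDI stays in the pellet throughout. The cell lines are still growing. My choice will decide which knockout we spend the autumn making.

Ordinarily I would pick the biggest drop, but these supernatants can contain transport vesicles despite clean PDI blots. A knockdown that merely slows vesicle budding could win. Each band only caps the free substrate extracted.

I will repeat the fractionations, add 30 minutes at 100,000×g and 4°C, and verify that ERGIC-53 clears. I will also check that trypsin digests the remaining substrate without detergent. Then I will choose by the drop in final supernatant / (final supernatant + both pellets), matched for cell equivalents.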